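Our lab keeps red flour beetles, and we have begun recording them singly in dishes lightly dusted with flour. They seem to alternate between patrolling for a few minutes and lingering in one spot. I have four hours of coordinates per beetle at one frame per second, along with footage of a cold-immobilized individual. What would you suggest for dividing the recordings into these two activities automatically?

Fit a hidden Markov model whose emissions follow Student's t with five degrees of freedom. A stumble or centroid jump can make a Gaussian version change state, even on a logarithmic scale, whereas heavy tails let the bout continue.

Describe each frame by speed, acceleration and a yes/no reversal (v₁·v₂ < 0), since turning angles become erratic when beetles linger. Acceleration is |v₂−v₁|/Δt, with the velocities added instead for reversals. Apply asinh(value/noise) to both continuous features, using your chilled beetle for noise. Multiply their joint t density, with scale matrix 0.6 times the covariance, by the state's probability of the observed reversal flag.

Initialize by splitting a one-state fit by speed. Iterate forward-backward and weighted moment updates with **one shared covariance and switching fixed at Δt/τ**, beginning at τ = 86,400 s. Finish with one unconstrained pass.

Time-shuffled features should yield hardly any switches when refitted. Try several τ values and report how the durations respond. Support for this approach comes from one worm setup, so verify some beetle bouts by eye.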